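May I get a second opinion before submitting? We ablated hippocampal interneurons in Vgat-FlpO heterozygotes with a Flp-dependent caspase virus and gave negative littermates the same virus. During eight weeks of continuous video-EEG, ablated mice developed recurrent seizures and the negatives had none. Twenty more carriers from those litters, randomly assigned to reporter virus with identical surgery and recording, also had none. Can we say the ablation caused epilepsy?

Dismissing your finding because of the mouse line would be a mistake. Negative littermates mislead when carriers seize after injection and implantation alone, as Vgat-FlpO heterozygotes sometimes do. Your reporter carriers had the same operation and stayed seizure-free through eight weeks of continuous monitoring, so that background does not explain your result. Go ahead and compare seizure frequencies between groups, treating each mouse as one observation and showing both control groups. With cell loss confirmed, you can conclude that ablation caused epilepsy under these conditions.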